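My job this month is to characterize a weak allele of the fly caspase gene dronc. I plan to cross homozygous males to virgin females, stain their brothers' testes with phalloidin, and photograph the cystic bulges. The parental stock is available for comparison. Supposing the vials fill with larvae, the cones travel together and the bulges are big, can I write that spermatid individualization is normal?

I would need more for that sentence. A line can pass all three checks with only about half its cysts normal. This is known from just one mutant, so I can't put odds on mine doing it.

I therefore need electron microscopy of the allele and the parental stock, reared together at 25°C and dissected at two to four days old. At least two to three testes each should reveal a large defect. I'll choose central cysts with differentiated mitochondrial derivatives, since young spermatids share cytoplasm anyway. Some will still be individualizing, so both stocks get identical scoring. One tally will record whether all 64 spermatids have their own membranes, and another will record leftover cytoplasm.

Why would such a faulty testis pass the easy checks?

Good and failed cysts can sit in one testis. Perhaps the good ones make enough sperm, though that is only a possibility. Nobody knows why the cones can look normal.

I'll report a defect if either fault is clearly above the parental level. Otherwise I'll give the counts and write "no large defect detected."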